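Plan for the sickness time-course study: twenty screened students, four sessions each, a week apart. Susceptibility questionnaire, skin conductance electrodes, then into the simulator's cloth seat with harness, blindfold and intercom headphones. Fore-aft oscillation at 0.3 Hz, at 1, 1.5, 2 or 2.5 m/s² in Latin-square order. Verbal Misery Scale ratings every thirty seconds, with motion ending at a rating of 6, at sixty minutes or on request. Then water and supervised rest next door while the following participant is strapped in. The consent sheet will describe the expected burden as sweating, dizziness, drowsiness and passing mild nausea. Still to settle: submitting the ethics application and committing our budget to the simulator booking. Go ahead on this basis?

The consent wording assumes that stopping at a Misery Scale rating of 6, meaning mild nausea, caps what participants experience. I doubt that holds equally across these conditions. At the gentlest acceleration, symptoms may build slowly enough for the rule to work. At 2.5 m/s² and 0.3 Hz, close to the most provocative frequencies, a susceptible person could jump past 6 between ratings. Nausea can also keep climbing while the simulator stops and the harness comes off. Screening and frequent ratings reduce this risk, but across eighty sessions I consider vomiting foreseeable, and the consent sheet omits it.

That possibility also affects the setup. Someone could vomit while harnessed and blindfolded, on a cloth seat that absorbs fluid and holds odour. With the next participant entering immediately, there is no time to clean. The smell could then hasten that person's nausea, so their time course would partly reflect the previous session. The Latin square balances each participant's own order, but does not necessarily balance what happened in the seat just before. A soiled seat could also cost paid simulator time.

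Habituation concerns me less, because weekly spacing and counterbalancing address it reasonably. Sessions will end earlier at stronger accelerations, but time to the threshold is itself informative, and those reaching sixty minutes can be treated as censored. Speaking can disturb skin conductance, though the rating schedule is identical throughout.

I would make two changes before submitting or paying. First, state in the application and consent sheet that marked nausea, retching or vomiting can occur despite the stopping rule, and that symptoms may last for hours. Second, build a vomiting procedure into the booking, with a bag in reach, quick release, a wipeable seat cover and time to clean and ventilate between participants. I cannot predict how often it will be needed, but I am fairly sure the risk warrants both changes.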